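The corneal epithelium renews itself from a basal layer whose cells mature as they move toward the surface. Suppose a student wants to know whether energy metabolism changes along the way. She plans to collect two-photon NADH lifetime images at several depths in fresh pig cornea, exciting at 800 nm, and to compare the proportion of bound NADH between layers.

In human keratinocyte monolayers, retuning from 725 to 810 nm lengthens mean lifetime by roughly 50%, possibly because keratin mimics bound NADH. Cornea is also keratin-rich and needs checking, however good the fits. Record each layer and buffer-matched fibroblasts at 725, 750, 780, 810 and again 725 nm, keeping power, pulse width and counts comparable. Unless corneal lifetimes remain short and steady, assume interference and try a single setting within 720–750 nm, below any increase. Its benefit in tissue is unknown, so call the proportions apparent and verify layer differences with an independent metabolic assay.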